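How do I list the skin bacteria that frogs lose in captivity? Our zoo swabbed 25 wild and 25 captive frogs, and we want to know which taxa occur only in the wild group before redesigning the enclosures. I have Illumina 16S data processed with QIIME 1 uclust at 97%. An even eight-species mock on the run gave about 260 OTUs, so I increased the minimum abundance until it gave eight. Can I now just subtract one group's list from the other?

Rebuild the lists first. Your threshold was chosen on eight abundant organisms, whereas frog skin carries many scarce ones. Some of the taxa you are looking for have probably been filtered away.

Return to the unfiltered table and remove only OTUs with fewer than three reads or less than 0.005% of the grand total. This is a customary starting value, so try several above and below it with the frogs' origins hidden. Reduce it if it discards convincing OTUs that are plentiful on a few animals.

Does the mock still hold several times eight? Check that its members are present, then see whether the extras are stitched together from them (chimeras) or match frog libraries (likely contamination). Replace uclust with UPARSE, mothur or a denoiser, screening out non-16S reads first. Uclust can produce false OTUs by the hundred, and these could pass for lost taxa.

Now rarefy and make your comparison, favouring taxa that stay wild-only across cutoffs. Be wary of trace detections, since reads leak between libraries. Foreign reads in your mock let you estimate how much.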